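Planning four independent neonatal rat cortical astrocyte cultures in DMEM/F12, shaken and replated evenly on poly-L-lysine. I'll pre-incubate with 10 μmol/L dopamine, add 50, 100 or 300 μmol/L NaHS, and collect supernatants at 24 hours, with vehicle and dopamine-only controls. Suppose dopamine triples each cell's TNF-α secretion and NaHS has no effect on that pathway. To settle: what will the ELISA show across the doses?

The ELISA responds to immunoreactive TNF-α accumulated in the medium, which depends on secretion per cell, the number of secreting cells and the survival of the epitopes. With no effect of NaHS on the pathway, a falling signal would have to come from fewer cells or impaired detection.

Cell loss deserves consideration because sulfide inhibits cytochrome c oxidase. To halve the signal, however, NaHS would have to kill or disable about half the cells early in the incubation. A single addition of 50–300 μmol/L gives a brief exposure, since sulfide escapes as H2S and oxidises over minutes to a few hours. Astrocytes in glucose-rich medium also tolerate temporary respiratory inhibition well by using glycolysis. Substantial death is therefore unlikely, even at the top dose, and a viable cell count at harvest would readily confirm this.

Sulfide could also, in principle, disturb protein disulfides or inhibit the peroxidase used for detection. Very little will remain at 24 hours, and the sample is washed away before the enzyme is added. Residual dopamine and its coloured oxidation products are removed by the same washes, so none of these should appreciably create or hide signal.

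The ELISA should thus show TNF-α at about three times the vehicle level with dopamine alone, and at about that same level with 50, 100 and 300 μmol/L NaHS. Absolute concentrations may differ between the four cultures, but within each the expected dose response is flat, with no apparent anti-inflammatory effect.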